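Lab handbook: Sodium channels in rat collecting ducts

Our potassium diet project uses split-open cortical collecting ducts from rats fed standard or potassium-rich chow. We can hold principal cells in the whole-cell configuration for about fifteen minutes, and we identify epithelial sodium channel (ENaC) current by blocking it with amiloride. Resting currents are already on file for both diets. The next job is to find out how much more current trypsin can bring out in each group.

Read every cell at the same early time, and subtract the change in mock-treated cells. Do not wait for a plateau. In mouse tubules, the trypsin response usually peaks within 3–5 minutes and then falls, while collecting duct current also creeps upward unaided. Waiting loses real activation and collects drift.

1. Run pilots first. The timings below come from one laboratory's mouse work and have not been compared with plateau readings. If rat cells peak at another time, move the reading for all groups before collecting data.
2. Put 2 µg/ml soybean trypsin inhibitor in every trypsin-free bath solution, because stray enzyme could activate channels early.
3. Wash out and reapply 4 µM amiloride in two-minute cycles throughout, confirming that washout is complete. For each cycle, ΔI is the current just before reapplication minus the blocked current, so every reading has its own background subtraction.
4. Record two baseline cycles. Use the second, at −1 minute, as the reference because it is closest to treatment.
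5. At time zero, switch both solutions to 20 µg/ml trypsin so that exposure is continuous. Read at +3 minutes even if the response looks weak, and cycle beyond 5 minutes to see its shape.
6. Repeat the schedule with a mock exchange in separate cells from the same segment for each diet, since drift may differ between groups.
7. Calculate R = ΔI(+3)/ΔI(−1) for every cell. Subtract the matching mock group's mean R from each treated R to remove the spontaneous rise.
8. Plot treated and mock time courses together. Activation by cleavage should appear quickly and stand clear of the slow drift.
9. Report absolute currents too, because small baselines give noisy ratios. Call the result trypsin-activatable current, since it does not give the fraction of incompletely cleaved channels.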